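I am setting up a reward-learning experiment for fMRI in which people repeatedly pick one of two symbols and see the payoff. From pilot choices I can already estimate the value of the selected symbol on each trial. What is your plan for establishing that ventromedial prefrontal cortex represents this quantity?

Add a question after every choice, before the payoff: how likely is it, from 50% to 100%, that you picked the better symbol? People grow surer as chosen value grows, and this region tracks confidence too, so value tested alone can borrow its effect. Z-score value and confidence within participant and run, then enter both as cue modulators in one general linear model, without serial orthogonalisation. In an independent mask, test each coefficient and their paired difference. Only a surviving value effect supports coding beyond confidence, although a null cannot exclude value signals.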